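When you monitor oxygen for hours with a pulsed electrode, it is usual to read every few minutes, leaving time for oxygen to diffuse back, and to expect any drift to be downward, from depletion or fouling. That reasoning is unsafe. In air-saturated buffer, frequent pulsing makes the signal from platinum microelectrodes under thick pHEMA hydrogel grow. With readings every 2 minutes, expect a rise of roughly two thirds in a day, which looks like increasing oxygen. The sensors also end up agreeing less closely than those read hourly, though that observation rests on only a few devices.

To follow slow trends, read hourly. In buffer, this cuts drift about twentyfold. It costs time resolution, though these sensors already need over half an hour to respond fully. As a workable starting protocol, soak the sensors in phosphate-buffered saline (PBS) for at least a day, apply −0.5 V against Ag/AgCl for 20 seconds per reading, and average the current over the last 5 seconds. Reduction current is negative, so a negative slope over time means a growing signal. Compare readings in air-saturated PBS before and after each experiment. This measures net change, in which opposing drifts can cancel.

The cause of the rise is unknown. Reactive intermediates of oxygen reduction may alter the pHEMA, or repeated pulses may activate the platinum, which then reverts during long rests. Hourly reading helps under either explanation.

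For a different sensor or a faster schedule, run at least three sensors at your intended interval and three hourly in air-saturated PBS for the planned duration. Keep the interval if its drift is tolerable, and otherwise lengthen it and retest.

The rise is established over 24 hours in protein-free PBS, for a 3 × 3 array of 50 µm electrodes under about 600 µm of pHEMA. With other coatings, pulse settings, intervals or oxygen levels, treat drift in either direction as possible. Fouling is a separate problem: in albumin solution, these sensors lose sensitivity even when read hourly. Implanted in the pig abdomen and read every 2 minutes, they show a net loss of sensitivity, yet still detect acute ischaemia and relative oxygen changes. Whether hourly reading improves stability in tissue is untested.

By default, use the longest interval your question allows, reading hourly for slow trends and reserving 2-minute readings for short-term, relative changes.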